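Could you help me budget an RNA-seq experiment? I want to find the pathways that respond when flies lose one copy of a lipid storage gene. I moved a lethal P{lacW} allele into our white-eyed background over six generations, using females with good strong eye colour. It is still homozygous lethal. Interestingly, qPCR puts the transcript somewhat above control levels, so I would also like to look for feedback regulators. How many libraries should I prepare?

Hold the libraries until you know the allele survived. Backcrossing can separate two lethal insertions, and favouring strong colour discards yours if it is the paler one. Extra transcript fits that mistake, whereas a real heterozygote might drop by just a quarter.

Run PCR with one transposon primer and one flanking primer, using the original stock as a positive control. If your line is negative, start again, breed each shade separately, and genotype them all. Sequence only a junction-positive line that gives a single shade. How often stocks hide extra insertions is unknown, so let PCR decide.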